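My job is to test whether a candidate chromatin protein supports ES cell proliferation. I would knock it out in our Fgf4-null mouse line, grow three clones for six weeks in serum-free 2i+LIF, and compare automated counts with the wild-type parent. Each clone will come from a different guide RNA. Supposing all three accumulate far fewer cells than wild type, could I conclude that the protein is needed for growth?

Off-target cutting is the obvious worry, but three different guides are unlikely to share an accidental target.

What bothers me more is that the test cells carry a second difference, which we are treating as silent. A gene judged dispensable in brief or richly supplemented cultures may not be so through weeks in defined medium, and its cost then gets charged to whatever was changed last.

Here that background difference is Fgf4. All three clones inherit it, so their agreement would prove nothing about the chromatin protein. I could report a growth requirement that doesn't exist.

Fgf4-null cells can proliferate severely more slowly during long-term serum-free culture in 2i+LIF, although the medium already inhibits MEK. The cause is unknown and the observation comes from one background, so I can't subtract an expected amount.

My comparator must be Fgf4-null clones taken through the same editing with a control guide. From the outset I'll keep all the clones on fibronectin in 2i+LIF with 10% fetal bovine serum, logging cumulative doublings. Then I'll remove serum from all of them together, at least one day before a short growth assay.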